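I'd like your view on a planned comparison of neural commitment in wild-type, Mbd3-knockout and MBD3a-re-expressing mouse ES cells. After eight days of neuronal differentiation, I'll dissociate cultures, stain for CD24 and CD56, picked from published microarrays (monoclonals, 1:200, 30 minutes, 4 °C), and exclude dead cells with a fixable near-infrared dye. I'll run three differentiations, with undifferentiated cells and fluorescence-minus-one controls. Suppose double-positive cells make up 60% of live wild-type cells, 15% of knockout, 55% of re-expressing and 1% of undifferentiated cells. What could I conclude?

Let's ask what differs between these tubes besides commitment. Knockout aggregates might dissociate differently, and proteases can trim CD56, so handling errors needn't cancel exactly. But to turn 60% into 15%, we would have to erase staining on three quarters of the positive cells, or selectively lose nearly 90% of them, in the knockout alone. That is unlikely with matched dissociation.

Next, undifferentiated cells differ in size and autofluorescence, so they would be an imperfect basis for gating. Our fluorescence-minus-one controls, made from differentiated cells, cover that. Neither marker is exclusively neural, and the 1% baseline doesn't exclude other differentiated lineages. Still, their combination under neural induction is a reasonable progenitor readout, which Sox1 or Pax6 staining could corroborate.

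We can conclude that Mbd3 is needed for efficient production of CD24/CD56 double-positive neural progenitors in this protocol. Its loss cuts their share fourfold, and MBD3a restores 40 of the 45 lost percentage points, arguing strongly against an unrelated clonal defect and showing that this isoform suffices for near-complete rescue. These are fractions of live cells at day eight, so absolute yield, delay versus blockade, and neuronal maturation remain separate questions.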